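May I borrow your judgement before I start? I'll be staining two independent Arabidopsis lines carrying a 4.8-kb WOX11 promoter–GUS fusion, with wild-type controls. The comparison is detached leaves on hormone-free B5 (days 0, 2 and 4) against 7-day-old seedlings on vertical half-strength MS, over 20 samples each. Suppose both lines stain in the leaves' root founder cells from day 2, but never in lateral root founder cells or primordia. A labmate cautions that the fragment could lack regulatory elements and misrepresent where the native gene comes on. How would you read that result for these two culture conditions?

I'd start with what the leaves tell you. Both lines stain in founder cells from day 2, so the construct works and responds at a sensible place and time. Agreement between independent insertions makes a position effect unlikely, and blank wild types would exclude endogenous GUS activity.

Could a missing element explain the blank lateral roots? A generally weakened promoter is a poor fit, since this one gives visible signal in a few leaf cells. The fragment would need to lack an enhancer required specifically in lateral roots while retaining everything needed in leaves. That is possible, but Arabidopsis regulatory regions are usually compact, with most elements within a couple of kilobases of the gene, so 4.8 kb is generous. Nothing in your result points to such an omission.

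I also doubt you would miss a brief pulse of expression. Seven-day-old roots carry primordia at a range of stages, more than 20 seedlings will give you many initiation events, and GUS is stable enough to linger after transcription stops.

So I would take the pattern at face value. WOX11 promoter activity comes on in root founder cells of detached leaves on hormone-free B5 by day 2, and is undetectable during lateral root initiation in seedlings grown vertically on half-strength MS. Under these conditions, it distinguishes the two ways of starting a root, and I'd go ahead with the lines you have.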